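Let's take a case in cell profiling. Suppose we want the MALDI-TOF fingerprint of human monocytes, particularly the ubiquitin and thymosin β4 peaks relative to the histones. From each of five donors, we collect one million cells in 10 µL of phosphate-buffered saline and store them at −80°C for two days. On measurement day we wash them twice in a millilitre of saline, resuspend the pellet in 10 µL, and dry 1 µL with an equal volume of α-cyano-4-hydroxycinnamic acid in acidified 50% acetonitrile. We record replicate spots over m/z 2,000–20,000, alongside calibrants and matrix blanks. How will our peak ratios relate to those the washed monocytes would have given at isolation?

The washes come after the thaw, and that order matters. Freezing in saline without cryoprotectant ruptures most plasma membranes, so we will largely be washing nuclei and cell remnants. Free ubiquitin (about 8.6 kDa) and thymosin β4 (about 5 kDa) are small, soluble proteins that readily escape, whereas histones stay bound to DNA at physiological salt concentration and pellet with it.

Had we spotted the thawed suspension directly, leakage would matter little, because the released proteins would still reach the target. Here, each wash dilutes them roughly a hundredfold, and we discard them with the supernatant.

Our ubiquitin-to-histone and thymosin-to-histone ratios will therefore be far lower than at isolation, and those two peaks may nearly disappear. Replicates and donors may still agree, since all suffer the same loss, and neither calibrants nor blanks will reveal it. We should wash the cells while they are intact, freeze them in the final 10 µL, and mix the whole thawed suspension before spotting it without further washing.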